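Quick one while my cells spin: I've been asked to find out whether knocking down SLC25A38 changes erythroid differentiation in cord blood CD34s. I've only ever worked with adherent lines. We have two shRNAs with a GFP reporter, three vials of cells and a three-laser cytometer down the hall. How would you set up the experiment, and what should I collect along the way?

I'd compare both shRNAs with a scrambled GFP control in three-phase erythroid culture, using each vial as a replicate, ideally from different donors. Validate knockdown in K562 first, which also gives you suspension practice.

- Prestimulate overnight in SCF, TPO and FLT3L, transduce at MOI 10 to 30, and sort GFP-positive cells 72 hours later. Without a sorter, gate on GFP. Keep an untransduced well.
- Differentiate in IMDM with plasma, insulin, heparin, holotransferrin and EPO (3 U/mL), including IL-3 (1 ng/mL) through day 7 and SCF (10 ng/mL) through day 11. Dilute to stay below a million/mL.
- On days 7, 11, 14 and 18, collect counts, cytospins (Giemsa, plus Perls for iron) and flow (CD235a, CD71, CD49d, viability, plus Hoechst late), leaving FITC free.
- Freeze pellets for knockdown and heme assays, since SLC25A38 supplies glycine for heme synthesis.
- Stage from blinded cytospins by cell size and nuclear condensation, because heme-deficient cells may lose CD71 and CD49d without being more mature. If maturation lags, test rescue with 1 mM 5-aminolevulinic acid, which bypasses the glycine step.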